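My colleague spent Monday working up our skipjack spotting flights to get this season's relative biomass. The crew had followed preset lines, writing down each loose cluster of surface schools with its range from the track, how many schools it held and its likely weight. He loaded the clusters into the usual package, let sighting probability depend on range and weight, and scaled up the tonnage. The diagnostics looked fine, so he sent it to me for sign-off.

I asked for one more figure first: total schools and total tonnage per equal-width range interval. Crews can carve nearby clusters into several entries while merging distant ones. The package mistakes this for small clusters going unseen and compensates for fish already logged, all with good diagnostics. A spurious probability of 0.8 raises biomass by a quarter.

Totals survive that carving and merging. If they show a plateau out to w, he should switch to a strip estimate, dividing tonnage within w by 2w times the distance searched. Only falling totals would support a distance correction.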